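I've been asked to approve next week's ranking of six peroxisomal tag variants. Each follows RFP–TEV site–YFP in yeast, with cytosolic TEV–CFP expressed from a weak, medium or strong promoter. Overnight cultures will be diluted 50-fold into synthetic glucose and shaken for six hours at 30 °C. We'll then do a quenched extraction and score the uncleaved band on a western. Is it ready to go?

The score stands for "got inside first", but I'd be measuring it long after entry. That is sound only if nothing further happens inside. Where proteins cross a membrane without unfolding, whatever grips them can cross too, including the enzyme they were supposed to escape.

Peroxisomes work like that, so our protease probably comes in on the reporter and goes on cutting. I can't call its entry proven, but the consequence would be compressed scores, with a tag ten times better looking ordinary. Three promoters won't rescue us, since the blot can be blind at every level. Nor will quenching, which comes too late.

What does last? RFP can't enter after losing its tag, and it can't leave after being cut inside. Its address preserves the order of events.

I'll keep the strains and growth schedule, but replace the scoring with live confocal imaging at 100×, using fixed settings below saturation. YFP will mark the peroxisomes. After subtracting background, I'll divide their mean RFP brightness by the cytosol's to get B. Because they make up only about v = 0.0085 of the cell, I need f = Bv/(Bv + 1 − v) for the imported fraction. I'll rank all six by f under one promoter that leaves red signal measurable in both compartments.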